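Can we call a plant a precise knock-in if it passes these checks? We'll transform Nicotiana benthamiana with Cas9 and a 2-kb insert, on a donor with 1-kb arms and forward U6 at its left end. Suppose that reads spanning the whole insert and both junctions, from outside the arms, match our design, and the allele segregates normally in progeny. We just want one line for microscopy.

Yes. Using a single promoter arrangement would matter if you were judging the method, because an aid that fails in one location may work in another. For unexplained reasons, left-end U6 can give no boost where a reversed, right-end U6 gives about fourfold. Your donor may well be the less efficient kind.

But that affects how often knock-ins arise, and you're asking what one recovered plant contains. Its sequence and inheritance answer that, however rare the event was. Another donor couldn't change the verdict, so there's no need to build one. Report the spanning sequence and segregation, select homozygous progeny, and begin imaging.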